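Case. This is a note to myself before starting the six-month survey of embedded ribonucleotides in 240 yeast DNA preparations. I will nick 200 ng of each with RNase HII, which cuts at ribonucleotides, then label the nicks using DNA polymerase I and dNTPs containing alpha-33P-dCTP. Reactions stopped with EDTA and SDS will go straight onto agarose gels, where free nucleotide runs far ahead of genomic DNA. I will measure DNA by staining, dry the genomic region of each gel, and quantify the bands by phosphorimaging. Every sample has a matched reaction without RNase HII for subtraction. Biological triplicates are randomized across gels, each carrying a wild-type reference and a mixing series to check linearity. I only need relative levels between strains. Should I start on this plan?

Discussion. The thing to settle is whether label per unit of DNA will track ribonucleotide content comparably across strains and months.

Polymerase I labels existing nicks too, so a fragile or roughly handled preparation could look rich in ribonucleotides. Those nicks are also present in the matched reaction without RNase HII, however, and are subtracted. High background would cost precision, which your triplicates will show.

Nick translation also adds a tract of nucleotides at each cut, so counts do not translate directly into sites. That would matter for absolute numbers, but relative levels only require similar average tracts under the same conditions. Could the response flatten in heavily substituted DNA, as tracts meet or reagents run short? It could, but that is what the mixing series on every gel is there to reveal.

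Skipping cleanup looks more suspicious, because unincorporated label will greatly exceed incorporated label. Yet the free nucleotide runs far ahead and you dry only the genomic region, so the gel does the purification. EDTA stops the enzymes and SDS releases them from the DNA. A column or precipitation would mainly add variable recovery. Nor should nicking scatter the signal out of the band, since nicked duplex stays together in an ordinary neutral gel, and you measure the DNA actually there by staining.

That leaves the isotope. I know that phosphorus-33 has a half-life of about 25 days, so raw counts will vary considerably with the age of each lot. Everything on one gel decays together, though, so comparison with that gel's standards cancels the change, and randomization keeps strain from being tied to date. Its fairly weak emission would be partly absorbed by a wet gel, but you are drying yours, and lanes on the same gel should be attenuated alike.

Each of these concerns is either answered by the design or irrelevant to a relative comparison, and I am fairly confident that the survey will measure what you want. Start on the plan as written.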